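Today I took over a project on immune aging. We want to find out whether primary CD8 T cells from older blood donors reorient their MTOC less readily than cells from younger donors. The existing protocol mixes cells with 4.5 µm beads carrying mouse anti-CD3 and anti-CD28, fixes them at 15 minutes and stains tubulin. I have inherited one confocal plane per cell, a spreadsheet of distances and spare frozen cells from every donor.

The standard analysis treats an MTOC near a bead as polarized, but it assumes that the bead is outside. Jurkat cells can engulf such beads efficiently, and primary human T cells can take them up too. An enclosed bead can sit near the MTOC simply because space is limited. An age difference in uptake could therefore pass for a difference in polarization, and my single planes cannot settle it.

I cannot assume an uptake rate, since experience varies between laboratories and the resulting scoring error has not been measured. I need to thaw cells and look.

1. I will stimulate for 15 minutes, fix, and add fluorescent anti-mouse IgG before any detergent. Exposed beads will label, while enclosed ones will not.
2. I will then permeabilize, stain with phalloidin and rabbit anti-tubulin, and collect z-stacks.
3. For each donor, I will report the fraction of beads engulfed or deeply wrapped. This determines whether I keep the assay.
4. If uptake is rare, I will score confirmed surface contacts only, counting an MTOC less than 4 µm from the bead's center as polarized.

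If uptake is common, discarding those cells could leave an unrepresentative remainder, so I will move to glass. That means coating chambers with 25 µg/ml anti-mouse IgG for an hour at 37°C and incubating cells with 1 µg/ml mouse anti-CD3 for 20 minutes on ice. After 15 minutes in the chambers at 37°C, they get warm 4% paraformaldehyde and the same actin and tubulin stains. I will image random fields at 0.2 µm steps and score all cells, at least 70 per condition, for an MTOC centered at the glass in both side views. A non-activating adhesive surface will set the cutoff, and I will also report MTOC height relative to cell height.

Meanwhile, I am relabeling the spreadsheet as proximity data, with engulfment noted as a possible explanation.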